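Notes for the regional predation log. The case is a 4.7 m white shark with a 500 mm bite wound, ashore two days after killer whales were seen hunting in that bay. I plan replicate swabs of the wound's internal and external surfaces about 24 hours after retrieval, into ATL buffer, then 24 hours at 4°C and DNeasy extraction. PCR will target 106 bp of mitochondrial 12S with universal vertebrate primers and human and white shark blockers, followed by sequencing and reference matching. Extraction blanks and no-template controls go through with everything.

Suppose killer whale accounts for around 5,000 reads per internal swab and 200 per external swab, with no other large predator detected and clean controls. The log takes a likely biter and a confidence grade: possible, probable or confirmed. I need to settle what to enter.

The first alternative to consider is that killer whales in the bay shed DNA into the water, which then coated the carcass. To explain the result, this background would have to be much more prominent inside the wound than on the exposed surface. Seawater DNA is dilute, disperses and decays, and a swab collects very little water. A wound could shelter some, but has no obvious means of concentrating killer whale DNA in particular, whereas a bite drives oral material directly into it. Read counts are only semi-quantitative, so the 25-fold difference is not a true concentration ratio. Even so, its direction and size across replicate swabs strongly favour direct deposition. The 200 external reads fit mouth contact or seepage, and clean controls make laboratory contamination unlikely.

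A second concern is that the assay cannot reveal another white shark, since its DNA would be blocked and indistinguishable from the victim's at this marker. An additional shark bite therefore cannot be excluded genetically. However, it would not explain killer whale DNA inside this wound, and a 500 mm span is compatible with killer whale jaws.

The third concern is that short 12S fragments can be similar among dolphin species. This would matter only if another local species matched equally well, which is easily checked during reference matching. A different dolphin would also have to displace an explanation that fits both the wound size and the independent sighting of hunting killer whales.

The entry should be killer whale, confirmed as the biter, with the sequence match, internal and external read counts, clean controls, wound size and sighting recorded in support. The grade applies to who bit the shark. Predation is the likeliest cause of death, but establishing that the shark was alive when bitten would require necropsy evidence, such as haemorrhage at the wound margins.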